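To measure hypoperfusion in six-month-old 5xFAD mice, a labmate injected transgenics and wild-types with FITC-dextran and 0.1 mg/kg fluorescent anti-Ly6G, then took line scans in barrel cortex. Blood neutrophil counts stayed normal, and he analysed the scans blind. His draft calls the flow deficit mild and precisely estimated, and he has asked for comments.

"Mild" may partly describe what the label did. Without removing neutrophils, anti-Ly6G can lift flow in amyloid mice while leaving wild-types unchanged, probably by making cells lodged in capillaries less sticky. Matched dosing, blinding and narrow error bars cannot remove that bias.

He should measure the deficit in mice that have not yet received antibody, then rescan both genotypes after label or vehicle. Reports are few and conflicting, so 5xFAD needs its own check. Meanwhile, the draft should call his figure a post-antibody deficit that probably understates the untreated one.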